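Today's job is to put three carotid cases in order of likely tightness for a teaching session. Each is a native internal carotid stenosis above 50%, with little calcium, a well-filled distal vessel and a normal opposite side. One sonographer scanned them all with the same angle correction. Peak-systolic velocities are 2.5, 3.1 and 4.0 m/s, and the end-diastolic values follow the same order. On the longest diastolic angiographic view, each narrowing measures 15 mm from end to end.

My instinct is to sort by velocity, so I should consider whether anything here would make that misleading. The trouble comes when stenoses of at least 50% differ in length. From roughly 7 mm upward, a longer lesion tends to show a faster jet at the same lumen area, and it can pass for tighter than a short one. In that situation I would model velocity against length divided by area.

These three are all 15 mm long, measured in the same way over the entire narrowing. Length divided by area therefore varies only through area, and an adjustment could not change their order.

I will go ahead with the ordinary reading. The 4.0 m/s case is probably tightest, followed by 3.1 and then 2.5, and the diastolic readings agree. I will look over the waveforms to make sure the fastest part of each jet was sampled, then present the order as likely, since velocity is a noisy guide.

Reports on the length effect are inconsistent anyway. If I later add cases of other lengths, I will test it against reference areas then.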